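A quick read of expansion microscopy would suggest that restaining is wasted effort, since the insect brain section has already been digested with protease. Actually, a second antibody round can brighten it considerably, possibly because recognisable fragments remain. My note from this: a specimen can be badly damaged while the small feature that an assay needs persists.

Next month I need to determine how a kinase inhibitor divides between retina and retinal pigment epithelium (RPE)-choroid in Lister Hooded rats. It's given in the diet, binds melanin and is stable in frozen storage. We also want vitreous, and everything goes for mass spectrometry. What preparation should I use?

I'm tempted to exclude a useful step purely because the signal shouldn't survive it, and such guesses tend to be pessimistic. For protease read formalin, and for antibody targets read inhibitor. If I insist on unfixed eyes, pigment will come away with the retina and exaggerate its share. My drug isn't anchored in a gel, though, so the comparison only gives me grounds to test.

What's known, from sparse evidence and without explanation, is that briefly fixed pigmented eyes separate better and keep most of their drug. Albino cornea and posterior tissue can read nearer half to two-thirds of fresh values. I'll aspirate vitreous in situ, then fix the globe for 90 minutes in 2 mL of room-temperature 10% neutral buffered formalin before peeling. A pilot will compare undivided posterior tissue from each rat's fixed and fresh eyes, with left-right vitreous differences as my gauge of noise.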